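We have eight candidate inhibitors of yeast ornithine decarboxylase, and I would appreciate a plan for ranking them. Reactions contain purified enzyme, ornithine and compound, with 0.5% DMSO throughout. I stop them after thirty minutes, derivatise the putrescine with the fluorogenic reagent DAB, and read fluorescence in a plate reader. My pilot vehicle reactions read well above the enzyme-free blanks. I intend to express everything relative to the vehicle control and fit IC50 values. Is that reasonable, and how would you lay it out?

Yes, that is reasonable. A 0.5% vehicle causes trouble when putrescine is detected by displacing the dye DSMI from cucurbit[6]uril, because DMSO occupies the same host and removes most of the signal beforehand. You detect putrescine by reacting it with DAB, so there is no host for the solvent to occupy. Keep your vehicle level and use ordinary matched controls.

1. Prepare a dilution series of each compound, with about eight to ten concentrations spanning the expected potency. Hold DMSO at 0.5% in every reaction, and run replicates.

2. Put uninhibited vehicle reactions and enzyme-free blanks on each plate. Include a solvent-free reaction, as you would for any enzyme, to see whether the vehicle affects catalysis.

3. Make putrescine standards in the same buffer, ornithine and DMSO as the samples. Take them through the same stopping and derivatisation steps, and keep your samples within their linear range.

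4. Run a short time course to confirm that product is still accumulating linearly at thirty minutes. If it is levelling off, use less enzyme or stop earlier.

5. Test the highest concentration of each compound without enzyme, both alone and with a known amount of putrescine. This reveals compounds that fluoresce, quench or react with the detection reagent.

6. Run the full set, keeping the incubation and derivatisation times identical across wells.

7. Subtract the blanks and convert the readings to putrescine. Percent inhibition is 100 × (1 − product with compound/product with vehicle).

8. Fit inhibition against log concentration, repeat on separate days, and rank the compounds by IC50 with its uncertainty.

Use one ornithine concentration for all eight compounds and state it with the results, since the apparent potency of a competitive inhibitor depends on it.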